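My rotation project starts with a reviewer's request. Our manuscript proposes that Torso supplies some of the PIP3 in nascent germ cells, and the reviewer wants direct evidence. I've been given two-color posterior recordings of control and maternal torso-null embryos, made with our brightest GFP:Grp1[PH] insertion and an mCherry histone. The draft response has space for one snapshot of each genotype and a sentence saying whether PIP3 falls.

Two snapshots could have me mistakenly reporting no decrease. This bright sensor can linger and spread at Torso-deficient poles, maybe by binding something besides PIP3.

I'll quantify buds individually, taking mean membrane signal over mean cytoplasmic signal with nuclei masked out, and get one average per embryo per frame. I'll line those up on cycle 10 metaphase, graph the last five minutes and test only at metaphase. Frames from 150 seconds earlier may show no gap. That expectation is tentative, so the reviewer gets the entire time course.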